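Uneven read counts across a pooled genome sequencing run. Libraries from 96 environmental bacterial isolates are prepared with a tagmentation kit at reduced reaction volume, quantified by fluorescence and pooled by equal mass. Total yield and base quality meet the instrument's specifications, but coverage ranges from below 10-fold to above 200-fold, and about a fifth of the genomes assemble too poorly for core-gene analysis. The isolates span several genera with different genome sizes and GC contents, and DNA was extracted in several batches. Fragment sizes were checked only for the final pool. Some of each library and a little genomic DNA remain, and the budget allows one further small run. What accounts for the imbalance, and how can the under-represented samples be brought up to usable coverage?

The likeliest cause is that equal mass did not give equal numbers of sequenceable molecules. Tagmentation fragment size depends on DNA input and purity, small volumes magnify pipetting errors, and short fragments cluster preferentially. Genome size adds a few-fold variation in coverage, while GC bias can leave gaps despite adequate depth.

The existing data can separate these. Map reads to each assembly and compare read count with insert size, extraction batch, plate position and GC content. Long inserts with few reads implicate pooling, batch effects suggest inhibitors such as EDTA, and row or edge patterns suggest pipetting or evaporation. Normal read counts with low depth indicate a large genome. Screen poor assemblies for mixed cultures too, since more reads will not rescue those.

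For sound libraries, calculate the shortfall to about 50-fold and re-pool only those needing more. Make each volume proportional to the volume originally pooled, multiplied by additional reads needed over reads obtained. This uses the first run as the calibration. Twenty 5 Mb genomes each needing another 40-fold require 4 Gb, so allow 5 to 6 Gb and merge both runs.

First check those libraries by fragment analysis and qPCR. Remake any with poor profiles, little amplifiable material or strong GC bias from bead-cleaned DNA at full reaction volume, preferably using a low-cycle ligation kit for GC extremes.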